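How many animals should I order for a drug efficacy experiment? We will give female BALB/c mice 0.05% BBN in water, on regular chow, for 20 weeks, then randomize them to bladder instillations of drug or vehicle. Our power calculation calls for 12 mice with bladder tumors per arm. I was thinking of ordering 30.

Switch to C57BL/6 males before calculating the order. On your regimen, nearly nine in ten evaluable BALB/c females develop renal pelvic or ureteral carcinoma by week 20, the likeliest reason that many lose weight and die earlier. At most about a fifth develop bladder cancer.

Order 24 ÷ (fraction surviving × fraction of survivors with bladder cancer). If a third die, your 30 females would yield about four suitable mice. These rates are tentative and depend on diet, so estimate both fractions in a pilot on your chow, sectioning kidneys, ureters and bladders, including from early deaths.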